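Microneedle tips packed with poorly soluble drug can still be attached to a patch after a day on a minipig, possibly because its skin supplies little water. A day is enough in rats. Peel the patch off on the rat's schedule, and a usable formulation delivers almost nothing.

I've also been reading about FM4-64, a dye that travels from a yeast cell's surface to its digestive compartment. Growing cells need half an hour, but those nearing the end of growth need hours, and certain mutants are slower still, for unknown reasons. Viewed early, dye in transit resembles a fragmented compartment.

In both, a timetable taken from a quick case turns delay into apparent failure.

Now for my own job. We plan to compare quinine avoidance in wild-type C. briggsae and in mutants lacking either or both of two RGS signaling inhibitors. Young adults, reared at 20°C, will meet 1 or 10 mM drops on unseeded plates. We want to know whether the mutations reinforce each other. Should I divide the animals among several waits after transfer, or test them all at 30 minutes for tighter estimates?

Thirty minutes could be my rat schedule, and the double mutant my minipig or sluggish yeast. If it's still adjusting to hunger, I'd get a precise low score and might conclude that the mutations suppress each other.

In C. elegans, the switch from apparent defect to hypersensitivity does depend on genotype: 30 minutes off food for rgs-2 or rgs-3 alone, and 45–60 for the double, probably because it has more excess signaling to lose. One shared time can therefore give the wrong direction. For C. briggsae, that's only a suspicion.

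Nor can I simply wait longer, as with a patch, because wild-type avoidance may fade meanwhile. I'll divide the animals among 10, 30, 45 and 60 minutes, with all four genotypes, buffer and both doses at each, and at least 40 worms per condition. Then I'll plot each mutant minus its time-matched wild type, extending the series if a curve is still climbing.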